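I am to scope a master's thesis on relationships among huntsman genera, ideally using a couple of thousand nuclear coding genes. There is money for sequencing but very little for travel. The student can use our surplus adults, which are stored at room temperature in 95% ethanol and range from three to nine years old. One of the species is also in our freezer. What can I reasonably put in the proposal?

The ethanol is 95%, which makes these animals candidates for RNA sequencing. Good extracts from huntsmen stored this way give thousands of shared single-copy genes, so settling for a few PCR markers would undersell the collection. Some specimens might extract poorly. We will reserve vouchers, then sacrifice a few spares of different ages alongside a frozen one of the same species: whole-body TRIzol extraction, capillary screening, and amplified cDNA sequencing of the good extracts. I will propose a transcriptome phylogeny, conditional on complete conserved (BUSCO) genes and ortholog counts approaching the frozen control's at equal depth.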